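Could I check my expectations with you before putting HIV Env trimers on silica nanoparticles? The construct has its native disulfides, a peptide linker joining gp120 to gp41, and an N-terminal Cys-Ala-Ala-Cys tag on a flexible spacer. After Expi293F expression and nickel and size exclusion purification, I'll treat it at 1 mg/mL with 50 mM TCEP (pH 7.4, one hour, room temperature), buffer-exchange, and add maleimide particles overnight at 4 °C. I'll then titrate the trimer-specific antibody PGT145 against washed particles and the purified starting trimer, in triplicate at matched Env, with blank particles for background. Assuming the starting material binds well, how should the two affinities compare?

I'd expect the particles to bind PGT145 worse than the starting trimer, possibly much worse. What bothers me is the TCEP. Your Env is roughly 10 µM in protomers, so 50 mM is a several-thousandfold excess, and an hour at room temperature is unlikely to stop at the tag. It should also open accessible native disulfides, including those supporting V1/V2, and PGT145 needs that apex correctly folded and assembled.

Would the linker save it? It keeps gp120 attached to gp41, but it doesn't hold the apex together. Some disulfides might re-form after buffer exchange, but maleimide can permanently capture the freed cysteines. So you may see a lower plateau as well as weaker apparent affinity, although avidity on the surviving trimers could flatter the curve.

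I'd titrate TCEP down, starting around 0.1 to 1 mM with short incubations, and choose the mildest treatment that allows coupling. Test PGT145 on reduced, buffer-exchanged soluble trimer too, so you can separate reduction damage from any effect of attachment.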